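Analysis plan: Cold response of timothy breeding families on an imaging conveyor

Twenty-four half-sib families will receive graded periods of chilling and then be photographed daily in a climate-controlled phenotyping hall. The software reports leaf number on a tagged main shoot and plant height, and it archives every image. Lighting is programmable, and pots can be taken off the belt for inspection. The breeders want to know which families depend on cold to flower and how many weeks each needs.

Endpoints. Heading and tiller type will determine the classification. Automated leaf counts will be supporting evidence only, because timothy often shows no decline even where cold greatly accelerates heading or is required for it. A family with only flat counts available will be reported as undetermined. Height cannot substitute, since stems can extend without flowering.

1. Treatments. Vegetative plants, including known northern and southern checks, will receive 0, 2, 10, 12 or 15 weeks at 4–6 °C in short days. Starts will be offset so that all pots reach the conveyor together.

2. Environment. The hall will run at 15–20 °C with 16 h days, and imaging will take place within the light period. Days of 12 h can prevent flowering even after chilling, while 20 h can let otherwise cold-requiring northern material head unchilled. Any 20 h treatment will be additional and analysed separately.

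3. Heading. We will read first head emergence from the images over about 100 days. Dates will be tabulated beside the proportion heading and the number of plants that never headed.

4. Tillers. Staff will classify tillers by hand as vegetative, elongating or generative. Palpable nodes with a vegetative apex define an elongating tiller, and uncertain apices will be dissected. We will calculate 100 × generative tillers / total tillers separately for main and side tillers.

5. Classification. Families will be cold-requiring if only chilled plants head, facultative if chilling advances or increases heading, and unresponsive if it changes neither speed nor completeness. Every label will carry "at 16 h". Families that never head will be retested in longer days.

6. Saturation. We will report the duration beyond which heading date and both generative percentages stop improving. Main tillers level off first and can understate the whole plant's need.

7. Verification. These settings rest on limited greenhouse evidence, so conclusions will require the expected separation of the checks and a repeat run.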